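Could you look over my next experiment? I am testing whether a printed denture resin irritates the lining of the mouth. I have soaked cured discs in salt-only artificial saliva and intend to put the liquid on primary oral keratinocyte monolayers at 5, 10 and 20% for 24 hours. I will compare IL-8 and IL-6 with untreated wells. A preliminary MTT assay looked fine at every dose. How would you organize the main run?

First, test saliva that has never touched resin. Run 1, 2.5, 5, 10 and 20% against medium for 24 hours and measure both cytokines. Across your intended doses, the salt solution alone can drive IL-8 progressively higher, to as much as about 15 times baseline, with normal MTT. You could easily blame the resin for that.

Read the supernatants neat, 1:5 and 1:25. Set a tolerance beforehand from control variability, divide each blank by medium, and keep the highest percentage that passes for both cytokines. If none passes, extract the discs in medium or pilot full-thickness oral tissue with saliva containing mucin and enzymes. Tissue tends to show no consistent IL-8 rise, although IL-6 may fall, so settle recipe, percentage and model together.

In the main run, top up every dose with blank saliva to the same total. Report extract divided by matched blank, alongside absolute concentrations and the blank's own effect. Confirm that a known inflammatory stimulus still works in that vehicle, and repeat with other donors, since evidence on donor variation is thin.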